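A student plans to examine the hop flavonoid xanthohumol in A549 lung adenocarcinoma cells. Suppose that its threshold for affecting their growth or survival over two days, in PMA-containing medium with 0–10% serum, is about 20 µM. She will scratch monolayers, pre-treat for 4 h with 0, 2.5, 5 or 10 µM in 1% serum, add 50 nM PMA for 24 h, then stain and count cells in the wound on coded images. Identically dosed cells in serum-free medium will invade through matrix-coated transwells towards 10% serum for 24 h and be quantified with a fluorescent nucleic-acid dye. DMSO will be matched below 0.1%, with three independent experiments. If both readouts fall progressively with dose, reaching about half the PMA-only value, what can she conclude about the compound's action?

A scratch assay counts cells that occupy a cleared area, while a coated transwell measures cells that cross a matrix barrier towards an attractant. PMA stimulates both behaviours by activating protein kinase C. Because both readouts depend on cell number, killing cells or slowing their division could look like reduced movement.

For that to explain these results, xanthohumol would have to remove or prevent a large share of the population at 10 µM or less. Its threshold for affecting growth or survival is about 20 µM, twice her highest dose. That figure applies with PMA present, covers her serum conditions, and refers to two days of exposure, whereas hers lasts about 28 hours. Reduced cell number therefore cannot reasonably account for a halving, or for the decline at lower doses. Matched DMSO and coded images also guard against solvent effects and counting bias.

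She can conclude that xanthohumol inhibits the migration and invasion of PMA-treated A549 cells in a dose-dependent manner, by about half at 10 µM, at concentrations that spare growth and survival. These assays do not identify the molecular target.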